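An analyst who finds the right ions at the right retention time expects to have the right compound. In leaves engineered to make taxadiene, however, the booster enzyme HMGR raises a native substance that shares those ions and nearly that time. The two are integrated together, and yield is overstated.

A protein chemist can be misled just as readily by a size-exclusion column. Compactness or dissociation delays an assembly's exit, so six subunits may pass for four until mass is measured independently of shape. Both errors arise because the chosen measurement has more than one possible source.

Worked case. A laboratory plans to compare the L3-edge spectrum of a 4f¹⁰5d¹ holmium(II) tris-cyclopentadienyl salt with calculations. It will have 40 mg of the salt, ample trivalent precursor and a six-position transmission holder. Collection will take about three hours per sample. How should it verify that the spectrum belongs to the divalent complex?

The obvious marker, the energy of the main peak or white line, is ambiguous in the way that retention time and elution volume are. Ho(II) lies only about 0.5 eV below Ho(III), so a valid spectrum could be discarded as oxidized. As with taxadiene's distinguishing ions, the evidence lies in a less prominent part of the spectrum, although here no physical separation is needed.

The precursor has a faint shoulder, seen as a second-derivative minimum near 8073 eV, about 3 eV below the white line. Reduction eliminates it. Load the salt, the precursor and a 1:1 mixture, and measure them with a simultaneous calibration foil, using vacuum, an unfocused beam and 100 K or below. Differentiate each normalized spectrum twice on the same grid, with just enough smoothing to make the precursor's shoulder reproducible. Confirm that the mixture retains a weakened minimum. If the salt shows none at comparable noise, and none develops in later scans, report it as predominantly divalent, with no figure for purity.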